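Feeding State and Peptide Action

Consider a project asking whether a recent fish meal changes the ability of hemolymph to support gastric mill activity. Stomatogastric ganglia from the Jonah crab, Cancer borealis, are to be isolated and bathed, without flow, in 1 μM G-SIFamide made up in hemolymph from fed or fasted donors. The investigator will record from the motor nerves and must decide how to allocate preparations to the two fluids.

Allocate each ganglion at random to a single fluid, and give the peptide in it once. Pairing fails because one such incubation largely abolishes the gastric mill response to the next, even after washout. Treatment history then becomes confused with the donor's meal. Pyloric excitation persists and is therefore no evidence of recovery.

Recognize the rhythm by inferior cardiac bursts lasting at least one second, accompanied by pyloric pauses and coordinated activity in the lateral gastric, anterior median and dorsal gastric neurons. Compare the proportion responding between the two independent groups.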